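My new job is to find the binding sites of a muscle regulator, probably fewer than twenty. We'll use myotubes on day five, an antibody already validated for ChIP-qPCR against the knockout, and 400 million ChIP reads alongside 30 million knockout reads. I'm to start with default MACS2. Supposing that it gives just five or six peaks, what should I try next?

Most people would blame the antibody, but ours is validated for this kind of pulldown. I'm more interested in how far the experiment outweighs its comparator. Whenever a program compensates for that by calculation, I'm assuming that it gets the answer an evenly matched experiment would have given, and it may not.

Here the compensation is MACS2's roughly thirteenfold scaling. For factors with few sites, a full library can produce about half the peaks of random subsets near the control's depth. The cause is unexplained and the support is one factor, so I need to measure it myself. Otherwise I might discard a good experiment, or buy more ChIP reads and widen the gap.

My next move would therefore be to use fewer reads. I'd go back to the alignment with duplicates still in, draw five random sets of 40 million, and call each against the knockout at q = 0.05. If they beat the full library, I'd work from them. To see whether anything is still hidden, I'd rerun them at p = 0.001, scaling to the larger library, and keep only candidates that consistently pass an irreproducible discovery rate of 0.01 across pairs. Those should agree with the strict calls, and I'd confirm them by ChIP-qPCR.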